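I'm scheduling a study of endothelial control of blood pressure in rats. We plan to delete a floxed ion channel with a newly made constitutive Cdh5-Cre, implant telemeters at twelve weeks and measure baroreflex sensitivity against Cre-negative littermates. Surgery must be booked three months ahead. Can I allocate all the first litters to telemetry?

Your schedule relies on a promoter keeping its reputed selectivity in a new species. Genetic labels often include different cells once they leave the setting where they were characterised. The G42 mouse line marks fast-firing neurons in neocortex, yet a slower population in olfactory cortex.

For you, the cells to suspect are those that sense pressure. In mice, constitutive Cdh5-Cre (JAX 033055) recombines in almost every nodose and dorsal root sensory neuron, probably owing to transient embryonic expression. Your rat may not, but if it does, a defect in nodose baroreceptor neurons could be reported as endothelial.

Before booking, make time for a reporter cross. In several untreated adults, stain both ganglia for NeuN and an endothelial marker, and count labelled neurons. Stellate ganglia are no substitute, because their sympathetic neurons are spared even in that mouse. If sensory neurons are labelled, test deletion of your channel in them and budget for a second driver. Tie2-Cre spares dorsal root neurons in mice, but a rat equivalent would need the same histology before surgery.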